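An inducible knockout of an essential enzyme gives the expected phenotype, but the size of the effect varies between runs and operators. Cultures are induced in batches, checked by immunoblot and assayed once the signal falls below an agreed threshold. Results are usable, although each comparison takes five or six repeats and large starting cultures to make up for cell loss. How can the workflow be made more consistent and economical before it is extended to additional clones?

The likeliest source of variation is using the blot to decide when to assay. Blot thresholds are imprecise, a band can persist after activity is lost, and while you wait, the most depleted cells die and unrecombined cells take over. I'd replace the threshold with a fixed, probably earlier time based on activity.

1. Run one time course, sampling every 12 to 24 hours for recombination, enzyme activity or a direct metabolite, phenotype and viability. Blot the same samples, since the band doesn't lag in every system, and check that the activity assay mainly reports your enzyme, using a selective inhibitor or deficient extract. Choose the earliest point with a clear functional loss and viability above roughly 85%, even if the band remains.

2. Standardize induction with banked low-passage cells, a fixed seeding density, single-use inducer aliquots and one serum lot. If recombination varies, optimize dose and exposure first.

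3. If a supplement bypasses the enzyme, induce with it present and withdraw it to start the experiment. This synchronizes onset and prevents most early losses. Use dialyzed serum if serum supplies that metabolite.

4. Scale down to multiwell plates, normalize to viable cells and pair each run with uninduced controls. Keep the blot as a retrospective check.

5. Have two operators assay the same induced batch. Disagreement points to assay handling, whereas agreement points back to culture or induction.

Use three pilot runs to estimate how many repeats you now need, then give each new clone a short time course beside a reference clone. If death and phenotype remain inseparable, consider a degron tag, which usually depletes protein within hours.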